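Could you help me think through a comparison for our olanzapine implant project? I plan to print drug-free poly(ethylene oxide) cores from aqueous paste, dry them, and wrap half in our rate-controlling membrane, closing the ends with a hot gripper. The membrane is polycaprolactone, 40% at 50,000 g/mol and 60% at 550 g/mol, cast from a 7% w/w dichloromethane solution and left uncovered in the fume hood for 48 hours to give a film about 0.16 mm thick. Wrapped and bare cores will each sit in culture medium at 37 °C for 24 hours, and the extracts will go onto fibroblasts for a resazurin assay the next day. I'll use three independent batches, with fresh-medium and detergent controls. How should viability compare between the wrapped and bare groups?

Extract testing was designed for solids that shed traces into otherwise unchanged medium, and your bare cores will instead swell and dissolve. Poly(ethylene oxide) is well tolerated, though, and contributes little osmotic pressure at high molecular weight. It should only matter if the extract becomes thick enough to hinder pipetting or medium exchange.

The membrane also differs from ordinary polycaprolactone, because its 550 g/mol fraction contains chains short enough to leach. You have roughly 10 mg of that fraction per square centimetre. Harm would probably require extract concentrations in the milligram-per-millilitre range, which is possible in a very small volume. However, much of the oligomer should stay in the hydrophobic film, and hydrolysis to acid is limited over one day. Residual dichloromethane is less concerning, since a film this thin should lose nearly all of it during 48 hours uncovered.

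I would expect similar viability in both groups, close to fresh medium and above the usual 70% threshold, with detergent near zero. Use the same recorded extraction volume per implant, and replace the extracts with fresh medium before adding resazurin. If the wrapped group does dip, a membrane-only extract and dilution series would check the oligomer explanation.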